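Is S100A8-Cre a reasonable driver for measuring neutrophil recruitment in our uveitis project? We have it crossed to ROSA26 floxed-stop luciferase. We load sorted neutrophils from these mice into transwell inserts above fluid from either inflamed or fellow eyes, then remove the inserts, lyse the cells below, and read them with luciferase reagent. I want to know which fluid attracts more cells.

It is, so carry on. That driver causes trouble when you image eyes in the whole mouse, where glowing skin may conceal the infiltrate and LysM-Cre tends to give better contrast. In your wells, sorted neutrophils are the only reporter cells, and there is no surrounding tissue to compete with them.

Load equal cell numbers, subtract matching cell-free blanks, and compare inflamed with fellow eye fluid in pairs. Include medium alone to measure random migration, and read a dilution series of the same cells to confirm that the response is linear.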